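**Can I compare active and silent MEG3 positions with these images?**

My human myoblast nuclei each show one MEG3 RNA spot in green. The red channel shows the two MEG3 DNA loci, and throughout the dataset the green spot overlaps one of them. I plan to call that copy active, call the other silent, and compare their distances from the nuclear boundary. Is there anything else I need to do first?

You can go ahead. Assigning alleles from RNA goes wrong when the transcript collects away from its gene. A lone spot then resembles a transcription site while marking neither copy, and choosing the nearest locus is only a guess. Your green spots consistently overlap a red locus in the very cells you are measuring, so that concern is already settled.

Use complete nuclei with both red signals resolved, and segment the boundary in 3D. Let green decide which copy is active, but take both positions from the red centres so that the alleles are measured in the same way. Convert voxels to micrometres and find each centre's shortest distance to the boundary.

Then subtract the silent copy's distance from the active copy's within each nucleus. A positive value means that the active copy lies farther inside. Plot those paired differences and summarize them for each independent culture. Include the RNA-to-locus distances and the fraction of spots at a locus in your report, so readers can see the basis of your assignment.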